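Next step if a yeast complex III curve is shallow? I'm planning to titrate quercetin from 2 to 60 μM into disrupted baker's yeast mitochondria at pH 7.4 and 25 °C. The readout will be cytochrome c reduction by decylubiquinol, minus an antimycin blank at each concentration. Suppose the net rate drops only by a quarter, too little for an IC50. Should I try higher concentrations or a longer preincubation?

Best answer: I would first find out what that quarter consists of. You would have a polyphenol, capable of giving up electrons, in a measurement that depends on subtracting a non-enzymatic electron flow. Such additions can compete with an enzyme for its substrates. Stop the enzyme and the competitor may accelerate, so the control reports more background than the working sample really had.

With brain mitochondria, resveratrol can lower calculated complex III activity through the blank alone, probably by this kind of side reaction. For quercetin in yeast it is only a suspicion. If it applies, though, adding more could deepen your curve nicely and give you an IC50 that describes the blank.

A lower net rate does not establish inhibition, even with matched concentrations, so go back to the paired traces. Plot the initial total and antimycin-insensitive rates next to the net rate, all in absolute units. Across independent preparations, put confidence intervals on their changes from vehicle.

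If the total falls and the insensitive rate is flat, extending the doses is reasonable. If the insensitive rate rises, test quercetin without mitochondria against cytochrome c, against the quinol, and against both. A direct reaction should show up there, although a clean result won't exclude one that needs mitochondrial material. Then use oxygen consumption to look for real inhibition, and until you have that, report which of the two rates moved.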